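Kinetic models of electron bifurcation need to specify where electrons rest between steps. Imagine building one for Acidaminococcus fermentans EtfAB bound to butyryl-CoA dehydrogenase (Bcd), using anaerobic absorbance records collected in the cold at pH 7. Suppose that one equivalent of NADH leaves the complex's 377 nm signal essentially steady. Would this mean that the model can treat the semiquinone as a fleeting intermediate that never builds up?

A model built that way would omit a major product. In this reaction, about one anionic semiquinone per EtfAB remains at the end, more than forms without Bcd, despite the steady signal. Absorbance reports the net contribution of all species. Binding probably reduces the radical's contribution, and the consumption of NADH and formation of hydroquinone may conceal much of its growth. Even a full spectral fit could pass too low a population to the model if it relies on free-protein references.

Those references are tested by mixing. Generate semiquinone by anaerobic dithionite titration to the 377 nm maximum, add Bcd, and compare the spectrum with the sum of its separately recorded parts at the same concentrations. A parallel test with oxidized EtfAB shows whether a discrepancy is specific to the radical.

Either a discrepancy or an unexpectedly steady trace makes a direct count necessary. Freeze matched, replicated endpoints with and without Bcd, and collect electron paramagnetic resonance spectra at 130 K under the same nonsaturating conditions. Calibrate their double integrals with semiquinone standards spanning 5 to 80 μM. Keep the semiquinone in the model, and constrain its final population to the measured count.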